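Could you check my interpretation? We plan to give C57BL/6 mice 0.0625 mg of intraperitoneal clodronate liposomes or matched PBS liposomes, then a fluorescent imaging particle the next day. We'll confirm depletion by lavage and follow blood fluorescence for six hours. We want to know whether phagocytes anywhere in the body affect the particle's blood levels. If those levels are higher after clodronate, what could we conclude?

With any subtraction experiment, I ask what else the treatment removes, because a second contributor's effect can be mistaken for the first's. Your injection will reach beyond the cavity. Even that small dose eliminates most Kupffer cells within 24 hours, and omental macrophages seem partly depleted. A claim about peritoneal macrophages alone would be unsupported.

But that error needs an affected population lying outside the claim, and you are asking about phagocytes anywhere in the body. Kupffer cells and omental macrophages both qualify. However the effect divides among them and the cavity cells, your answer is the same.

Run the comparison as planned. Higher levels than in the PBS-liposome group would support the conclusion that clodronate-sensitive phagocytes limit the amount of particle in circulation.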